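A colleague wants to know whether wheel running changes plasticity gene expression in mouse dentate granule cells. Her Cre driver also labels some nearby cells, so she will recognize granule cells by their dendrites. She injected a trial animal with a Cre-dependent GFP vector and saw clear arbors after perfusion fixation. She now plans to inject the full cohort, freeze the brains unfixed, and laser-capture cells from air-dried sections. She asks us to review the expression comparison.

Soluble GFP is the customary label, but it vanishes from thawed, air-dried sections, so her fixed trial misleads and the comparison would have no identifiable cells. She should label sparsely with Cre-dependent eNpHR3.0-YFP or ChR2-YFP in both groups. These direct fusions to multipass membrane proteins still outline somata and dendrites after drying, ethanol and xylene, which she should confirm unfixed. If somata alone were enough, she could first pilot her existing reporter by embedding tissue fresh and keeping sections frozen until rapid dehydration.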